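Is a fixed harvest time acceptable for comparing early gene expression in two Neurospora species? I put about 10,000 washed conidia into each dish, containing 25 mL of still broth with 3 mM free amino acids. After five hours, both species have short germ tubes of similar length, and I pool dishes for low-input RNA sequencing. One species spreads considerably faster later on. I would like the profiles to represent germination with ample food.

**Best answer:** Yes, keep your five-hour harvest. Timing becomes misleading when mats drain the broth of amino acids yet continue growing, and those cultures need staging by spent-broth assays. Your dishes contain only 10,000 barely germinated spores. They amount to micrograms of biomass at most, while 75 micromoles of amino acids weighs roughly ten milligrams. They cannot appreciably reduce that supply.

Collect both species promptly in the same way, freeze them, and run the usual expression comparison, treating independently prepared pools as your replicates.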